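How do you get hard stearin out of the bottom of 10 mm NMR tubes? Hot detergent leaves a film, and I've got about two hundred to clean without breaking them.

Melt out as much as you can, then dissolve the last film in warm solvent. Hard stearin melts at roughly 55 to 70 °C, so it tends to set on the glass again as the wash water cools.

Remove the caps and stand the tubes upside down in wire racks, over a tray lined with paper towel. Give them 30 to 60 minutes in an oven at 80 to 90 °C. That is fine for ordinary SFC tubes, but precision high-resolution tubes can warp, so melt those in a water bath and pour the fat out.

Move the racks to a fume hood, away from ignition sources, and stand the tubes upright in water at 50 to 60 °C. Add about 2 mL of heptane to each, swirl to wet the whole wall, and pour it off. Do this three times, using fresh solvent for the last rinse and reusing it as the first rinse for the next batch. Allow about a litre in total. Finish with acetone and let them air dry upside down, keeping them out of the oven while any solvent remains.

Try five tubes first. Once cold, they should show no haze against a dark background, and water should drain as a sheet. If a film survives, wipe it with a long cotton swab wetted with warm heptane. Cold acetone or ethanol alone won't do much.

If you'd rather avoid solvent, soak the drained tubes for an hour in 2% alkaline laboratory detergent held at 80 °C, then rinse with equally hot water and finally deionised water. Fill each with a long pipette, since trapped air keeps the liquid off the bottom. Overflow the bath before lifting them out, or the floating fat will coat them again.

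To avoid breakages, handle them by the rack, about fifty at a time, and never dig at solid fat with a wire or spatula.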